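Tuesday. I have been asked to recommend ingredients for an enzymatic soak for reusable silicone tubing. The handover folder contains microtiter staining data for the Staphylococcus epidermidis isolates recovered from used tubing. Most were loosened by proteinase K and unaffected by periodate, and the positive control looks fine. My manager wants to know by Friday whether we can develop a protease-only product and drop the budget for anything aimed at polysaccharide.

Dropping that budget assumes these biofilms can do without poly-N-acetylglucosamine (PNAG). Do I know that? Periodate sometimes leaves a PNAG-dependent film in place, and the control only tells me it worked on that strain. The protease data show that protein matters, which leaves room for PNAG to matter too. I could be discarding a useful ingredient.

I need to cut PNAG itself, so I will order dispersin B. Washed replicate wells will get 20 µg/ml at 30°C for 30 minutes, next to proteinase K, periodate and their respective buffers. I will subtract blanks, work out 100 × (1 − treated/control), and benchmark removal against biofilms known to need or not need PNAG. I also want an anti-PNAG blot.

Some labs find periodate removes all their S. epidermidis biofilms, so I should not presume it misled us. The sign would be blot-positive isolates surviving it but coming off with dispersin B.

If both enzymes work, the matrix is mixed and both go forward to tubing tests. Until then, my answer is that protein contributes and PNAG remains undetermined.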